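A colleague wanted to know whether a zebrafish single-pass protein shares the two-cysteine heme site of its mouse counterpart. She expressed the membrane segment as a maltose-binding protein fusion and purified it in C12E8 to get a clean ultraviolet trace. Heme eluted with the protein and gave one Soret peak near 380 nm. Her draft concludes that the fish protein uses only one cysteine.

The only detergent used was C12E8, chosen for its transparency. Detergent can break one cysteine's bond to iron without dislodging heme, which could mimic a species difference. She should extract both proteins in 1% fresh Triton X-100, purify them in 0.1%, and compare them with parallel C12E8 preparations. Fish protein peaks near 370 and 450 nm in either detergent would undermine her conclusion and identify the condition for testing cysteine mutants. Evidence for such effects is narrow and doesn't establish that C12E8 causes them, so she should check and report both conditions.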